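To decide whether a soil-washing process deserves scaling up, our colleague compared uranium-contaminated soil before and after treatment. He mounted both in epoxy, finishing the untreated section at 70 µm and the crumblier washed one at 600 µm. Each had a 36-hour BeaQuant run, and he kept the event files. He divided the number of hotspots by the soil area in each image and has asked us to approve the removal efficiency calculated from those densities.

The efficiency cannot be approved yet, because the washed count may be inflated. Above roughly 100 µm, air pockets at a section's surface can register as faint hotspots without any radioactivity. Only his washed section is that thick, so the process could look worse than it is. Neither energy spectra nor repositioning the mount would reliably show this.

He should return to both event files and plot each hotspot's counts across 25 equal time slices, starting from the very beginning. Uranium particles emit at a constant rate. A rate that increases for several hours and then holds points to a pocket, while a waning rate points to dust or electronic discharge. Scatter of about the square root of the mean count per slice is normal, and spots with too few events should stay unresolved.

He can then calculate efficiency as 1 − (washed density/untreated density) using steady spots, and see whether including unresolved spots changes the decision. If it does, he should thin the washed section to match the other and measure again. The result applies only to detectable particles near the surface.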